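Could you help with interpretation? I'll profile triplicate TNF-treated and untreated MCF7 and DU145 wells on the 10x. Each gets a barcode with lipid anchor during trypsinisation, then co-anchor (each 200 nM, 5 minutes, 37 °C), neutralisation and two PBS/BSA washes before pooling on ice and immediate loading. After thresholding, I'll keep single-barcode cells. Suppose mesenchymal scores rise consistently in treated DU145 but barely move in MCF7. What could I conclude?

Let's start with whether we can trust the sample labels. Lipid anchors aren't covalent, so barcodes could leave one cell and reach another after pooling. But the co-anchor stabilises them in the membrane, the BSA washes remove free label, and ice with immediate loading leaves little opportunity for exchange. A cell that loses its label, or gains much of a second one, will usually be discarded. To be misassigned, it needs the wrong barcode to dominate.

How much would that matter? Mixing treated and untreated identities would shrink a difference, so it wouldn't create the DU145 response. To erase an equal response in MCF7, we'd need extensive mixing largely confined to that line, which is unlikely. We even have a built-in check, since the transcriptomes distinguish the lines and we can count MCF7 cells carrying DU145 barcodes. Labelling during trypsinisation is reasonable too, because trypsin doesn't cleave the lipid or DNA, and any serum arrives after the anchors have inserted.

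Next, let's look at what goes into the score. Some mesenchymal gene sets include direct inflammatory targets of TNF, such as IL6 and CXCL8. If a few of those supplied most of the increase, we'd be mainly measuring inflammation. That is easy to check in these data by removing them and looking at genes such as VIM and FN1, alongside epithelial markers. In MCF7, induction of NFKBIA and TNFAIP3 would tell us that the cells sensed TNF despite their flat score.

So we can conclude that, at this dose and time, TNF shifts DU145 towards a more mesenchymal expression programme, while the recovered MCF7 cells show little such shift. Barcode exchange is not a credible explanation for that contrast. We'd describe it as a line-dependent, EMT-like transcriptional response, with a complete transition or increased invasion requiring protein and functional evidence.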